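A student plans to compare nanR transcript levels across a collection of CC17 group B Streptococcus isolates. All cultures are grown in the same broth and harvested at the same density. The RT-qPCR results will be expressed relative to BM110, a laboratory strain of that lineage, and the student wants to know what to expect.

The usual prediction, that clonal relatives match, overlooks methylation by mobile restriction-modification systems.

1. Why is BM110 atypical? It lacks SagCOH1II, which both blocks transformation and raises nanR transcription through methylation. The same absence makes it convenient and leaves nanR at deletion-mutant levels.

2. What should the student predict? Roughly 90% of CC17 isolates are carriers and should exceed BM110, while the rest should resemble it.

3. How can this be checked? Screen for the intact system and compare normalized expression by carriage, watching natural noncarriers closely because evidence on them is sparse.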